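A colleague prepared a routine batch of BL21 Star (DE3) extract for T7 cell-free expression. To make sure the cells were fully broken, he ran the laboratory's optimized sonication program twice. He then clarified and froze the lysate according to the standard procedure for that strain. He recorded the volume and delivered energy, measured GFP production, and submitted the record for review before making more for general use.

The finishing procedure no longer matches the lysis. Direct freezing suits this strain at optimal energy, but running the program twice doubles the dose and can cost activity. Under those conditions, a run-off incubation helps restore it.

He should first divide the recorded joules by the milliliters treated. About 540 J/ml is optimal and 1,070 is excessive for 1 ml portions on ice, at 1.3 ml of buffer per gram, with a 3 mm probe at 50% amplitude and 10-second pulses and pauses. Otherwise, he should use the locally calibrated optimum.

Any lysate sonicated this hard should receive 3 mM DTT and a 10-minute spin at 12,000 × g and 4°C. Its supernatant should then sit at 37°C for an hour and be spun again before flash-freezing.

For the shared stock, a single program followed by clarification and freezing will probably be best. Because the extent of rescue is uncertain, he should compare both treatments at both energies, measuring the users' soluble target protein, whose preferences may differ from GFP's.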